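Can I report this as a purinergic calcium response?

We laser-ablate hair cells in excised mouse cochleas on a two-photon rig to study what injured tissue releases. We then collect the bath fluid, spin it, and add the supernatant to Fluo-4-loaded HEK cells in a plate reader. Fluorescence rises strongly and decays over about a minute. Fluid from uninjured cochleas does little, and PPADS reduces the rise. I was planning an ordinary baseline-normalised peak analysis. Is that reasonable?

Injured cochlear epithelium can get brighter under a two-photon microscope without containing any calcium indicator, apparently because shrinking supporting cells change its optical properties. That signal also runs for about a minute and is reduced by PPADS. People who image the epithelium therefore have to compare it with indicator-negative tissue given identical lesions.

In your assay, however, the cochlea never enters the plate reader. The laser only makes the injury, and the light you measure comes from separate cells receiving cleared fluid. Optical changes in the cochlea cannot contribute, so that extra comparison is unnecessary and your plan is reasonable.

Subtract the blank, average the readings before addition to get F₀, and calculate peak (F − F₀)/F₀ for each well. Average replicate wells so that each cochlea contributes one value per condition. Then compare injured with uninjured samples, and PPADS with vehicle. You can report that damaged cochleas release something that evokes a PPADS-sensitive calcium rise in the reporter cells, consistent with a nucleotide such as ATP.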